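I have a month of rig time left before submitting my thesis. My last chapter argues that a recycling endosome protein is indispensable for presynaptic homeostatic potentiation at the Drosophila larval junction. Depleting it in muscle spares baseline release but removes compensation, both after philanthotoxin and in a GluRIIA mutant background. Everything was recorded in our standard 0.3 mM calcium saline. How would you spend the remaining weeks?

Spend them repeating the key comparisons at 1.5 mM calcium. Your two assays share a low-calcium bath, so both could be hiding potentiation that was induced normally. Restricting depletion to muscle and finding normal basal release do not protect you from this.

Begin with depleted and control animals, each with and without toxin. Retain your magnesium concentration and use two-electrode voltage clamp, as large voltage responses can mask a shortfall. Work out quantal content from mean evoked current over mean miniature current, and compare within genotypes. Look again at untreated release, which may prove reduced at higher calcium.

Next, give the toxin at 0.3 mM and record the moment you have changed to 1.5 mM, leaving minimal time for new induction. Record your GluRIIA combinations at 1.5 mM too, since their induction occurs before dissection.

If these preparations compensate fully, rewrite the chapter to say that depletion makes expression sensitive to calcium. That is still informative, because normal junctions compensate across this range. If only controls compensate, claim a requirement at both concentrations without assigning it to induction.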